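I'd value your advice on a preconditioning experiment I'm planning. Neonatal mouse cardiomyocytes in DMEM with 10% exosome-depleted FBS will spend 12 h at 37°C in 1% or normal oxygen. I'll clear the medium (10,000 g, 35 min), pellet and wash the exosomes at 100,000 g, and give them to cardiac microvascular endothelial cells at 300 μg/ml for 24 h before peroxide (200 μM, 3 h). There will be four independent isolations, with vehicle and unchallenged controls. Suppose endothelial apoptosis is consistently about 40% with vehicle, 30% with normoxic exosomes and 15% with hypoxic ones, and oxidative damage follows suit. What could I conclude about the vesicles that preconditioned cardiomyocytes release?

Let's start at the donor dish and ask whether we are harvesting from preconditioned cells or dying ones. Neonatal cardiomyocytes have substantial glycolytic capacity, and here they have glucose, serum and 1% oxygen for only 12 hours. Extensive killing generally takes longer or harsher treatment, such as anoxia with glucose withdrawal. We would need considerable extra death for debris to dominate the harvest, and that is unlikely here. A quick LDH reading on the medium would document it.

Now we follow the medium into the centrifuge. At 10,000 g we leave behind cells, most apoptotic bodies and many large vesicles. At 100,000 g we collect exosomes, other small vesicles and some protein aggregates, while the wash removes most soluble factors and metabolites. Some serum protein comes along, but both arms started with the same medium, so it is a poor explanation for the hypoxic advantage. When we dose equal protein, we also drop the information about total yield, so we are comparing potency per microgram.

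Then the material reaches the endothelial cells, where it is taken up or stays in the medium. Could leftover material simply destroy the peroxide? The hypoxic preparation would need substantially more catalase-like activity after washing, which we have no particular reason to expect, and changing the medium before the challenge largely closes that route.

So we can conclude that the small vesicle fraction from cardiomyocytes protects these endothelial cells against peroxide, and that hypoxic preconditioning makes it more protective at the same protein dose. Apoptosis falls by 25 percentage points compared with 10 for normoxic vesicles, and oxidative damage agrees. Which cargo is responsible, and whether this happens at the concentrations found in a heart, are our next questions.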